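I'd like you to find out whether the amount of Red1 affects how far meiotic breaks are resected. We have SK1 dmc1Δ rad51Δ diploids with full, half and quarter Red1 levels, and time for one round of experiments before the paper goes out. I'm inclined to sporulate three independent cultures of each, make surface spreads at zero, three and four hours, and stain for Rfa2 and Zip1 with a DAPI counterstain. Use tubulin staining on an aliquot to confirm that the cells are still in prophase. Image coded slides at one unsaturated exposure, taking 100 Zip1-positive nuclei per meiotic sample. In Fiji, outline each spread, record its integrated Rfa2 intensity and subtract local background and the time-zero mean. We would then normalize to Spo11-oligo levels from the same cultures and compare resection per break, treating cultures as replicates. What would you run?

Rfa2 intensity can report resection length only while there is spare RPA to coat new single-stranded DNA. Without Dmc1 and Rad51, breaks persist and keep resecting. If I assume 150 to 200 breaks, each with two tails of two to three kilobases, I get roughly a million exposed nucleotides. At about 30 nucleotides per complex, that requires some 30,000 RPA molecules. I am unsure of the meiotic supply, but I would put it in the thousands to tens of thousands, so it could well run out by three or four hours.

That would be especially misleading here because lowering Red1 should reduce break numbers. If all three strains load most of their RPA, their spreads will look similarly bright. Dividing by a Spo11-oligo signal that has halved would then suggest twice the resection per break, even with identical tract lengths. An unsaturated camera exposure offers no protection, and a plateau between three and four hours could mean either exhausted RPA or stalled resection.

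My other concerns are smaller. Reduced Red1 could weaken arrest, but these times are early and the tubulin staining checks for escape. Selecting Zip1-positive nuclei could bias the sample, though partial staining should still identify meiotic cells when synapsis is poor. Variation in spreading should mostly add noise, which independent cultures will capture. I have still assumed that all the Rfa2 inside an outline sits on resected DNA. Could some be elsewhere? Only experimental data, so far sparse, supply the answer, since it does not follow from RPA's function. Large RPA clumps occur in DAPI-poor regions even when breaks cannot be resected, and in this background they tend to become commoner as Red1 falls. Their share of the signal is unknown, but they could make low-Red1 strains appear to resect further. Local background subtraction would leave them in, and time-zero cells may lack them. Overlaying Rfa2 on DAPI would reveal them.

With one round left, I will keep the triplicate cultures, time points and tubulin check, but base the conclusion on hotspot Southern blots. I will remove the single-stranded tails with S1 nuclease in agarose plugs and measure shortening of the break fragments, using distant restriction sites and probes. In any supporting spreads, I will score clumps separately from chromosomal foci and tracks.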